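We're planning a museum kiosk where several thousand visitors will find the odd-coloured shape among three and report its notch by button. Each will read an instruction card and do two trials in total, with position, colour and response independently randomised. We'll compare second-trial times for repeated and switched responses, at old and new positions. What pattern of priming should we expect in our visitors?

Most people would fret about differences in age and speed, but randomisation across thousands of visitors takes care of those. What caught my eye was judging an effect's reach from the latest event alone, which can miss earlier events acting differently. In long search sessions, responses two or more trials old can prime other positions while the newest seems strictly local. There you would examine several lags, and set a distance-graded model against both all-or-none rules.

That requires older trials, and your visitors have none. Their first trial is their entire history with the task.

My tentative expectation, since novices may differ from practised observers, is a repetition benefit at the old position and little at new ones. Run your four-cell comparison as planned, and report both benefits and their difference with confidence intervals.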